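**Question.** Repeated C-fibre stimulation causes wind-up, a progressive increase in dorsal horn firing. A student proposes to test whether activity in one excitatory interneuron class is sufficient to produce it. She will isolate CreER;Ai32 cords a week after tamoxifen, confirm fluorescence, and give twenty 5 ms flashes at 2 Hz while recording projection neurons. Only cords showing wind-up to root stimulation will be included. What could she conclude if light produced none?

**Model answer.** An unhealthy preparation is the obvious worry, but each included cord will have shown that it can wind up. That control, however, bypasses the newly induced protein on which the test depends. A claim about sufficiency requires that the intended activity actually occur, and detecting a protein doesn't show that there is enough to produce it.

Here twenty flashes are assumed to mean twenty volleys of interneuron spikes. They may mean none. One inducible line has about 10 pA of photocurrent at a week. Even with a 1 GΩ input resistance, and a time constant of 30 ms, a 5 ms pulse then moves the membrane only about 1.5 mV. She could conclude only that this illumination was ineffective, and would risk discarding cells that can cause wind-up.

Time since recombination limits whether Ai32 can fire a neuron, probably because opsin goes on accumulating for weeks. She should allow at least three weeks, then record labelled cells from rest and measure spike probability and jitter at 0.1, 2 and 10 Hz in her own cords, under her own light. Other populations are no substitute. Constitutively expressing Nts-Cre cells in unsliced cord often fail at 2 Hz, whereas calretinin and parvalbumin cells in differently illuminated slices follow 10 Hz, and the explanation is untested. She should treat absent wind-up as evidence only if her interneurons keep spiking throughout the twenty-pulse train.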